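Dear student,

Seeing a receptor in a few SMI-32-stained cells, a hurried reader would conclude that pyramidal neurons make it. But in macaque cortex that antibody also labels cells that are probably interneurons. The staining is real, so cleaner technique won't help. A marker can work perfectly while covering more types than its users suppose.

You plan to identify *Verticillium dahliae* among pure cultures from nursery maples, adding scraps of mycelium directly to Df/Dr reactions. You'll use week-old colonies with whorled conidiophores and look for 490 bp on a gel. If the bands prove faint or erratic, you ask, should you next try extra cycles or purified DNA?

Either would leave one signal deciding identity in a new setting, and strengthening a shared signal does nothing to separate its owners. Your band stands where the antibody did, with other maple fungi as the possible interneurons. You could optimise your way to handsome gels and wrongly condemn a nursery block.

Under the standard protocol, Df/Dr can produce that band from the lookalike *Gibellulopsis nigrescens*, and also from *V. isaacii* and *V. longisporum* A1/D1. I can only suspect the same in your direct reactions, so include known *G. nigrescens* if you can get it. Bright or faint, a band remains presumptive. Your next move should be to purify DNA, sequence with ITS1/ITS4, and place each read in a tree of authenticated references. Then run A1f/A1r, because ITS alone misses one *V. longisporum* lineage.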